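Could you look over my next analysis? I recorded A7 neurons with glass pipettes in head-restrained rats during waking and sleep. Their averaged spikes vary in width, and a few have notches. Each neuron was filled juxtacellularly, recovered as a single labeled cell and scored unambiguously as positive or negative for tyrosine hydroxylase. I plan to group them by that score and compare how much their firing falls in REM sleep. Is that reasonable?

Yes, use the groups you have. Spike shape becomes a concern when it has to stand in for transmitter identity. In that situation, widths can overlap between cell types and noradrenergic cells may lack notches, so one screens for an onset-to-trough time more than about 1.7 times the onset-to-zero-crossing time.

You recovered and stained each recorded neuron, however, so none of your assignments depends on its waveform. A positive A7 cell with a smooth spike belongs in the noradrenergic group, and a negative cell with a wide spike belongs in the other. A timing ratio would give you no reason to move either.

Score the states from EEG and muscle activity without looking at unit firing. For every neuron, divide its spike count in each state by the time recorded in that state. Subtract the waking rate from the REM rate, and compare that change between positive and negative cells, accounting for cells that came from the same rat. Show the individual neurons alongside the group estimates and their confidence intervals.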